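When you choose a lipid nanoparticle to deliver Cas9 mRNA and guide RNA, GFP brightness can rank the formulations in the wrong order, even in the same cells. In cultured human stem-cell-derived neurons, a formulation can be several times brighter than another with GFP mRNA, yet edit less than half as well. Screening with GFP and keeping only the brightest can therefore discard your best editor.

Why the order reverses is not established. Formulations may handle the two cargoes differently. Alternatively, the readouts may explain it: brightness reflects expression per cell, whereas editing reflects the share of surviving cells that received enough editor, so uneven uptake or the death of heavily loaded cells could pull them apart. Either way, the answer is to measure editing.

1. Use a GFP run to confirm delivery and look for visible toxicity, but don't shortlist on brightness. Carry the dimmer candidates forward with the brightest.
2. Load each with Cas9 mRNA and the same chemically modified guide, at equal total RNA. Workable conditions for neurons are a 1:1 mass ratio of mRNA to guide and 125 ng total RNA per 20,000 cells in 100 µL, with three wells per formulation.
3. Sequence the target at the same time point for all candidates, and note cell survival. Two weeks works for comparing formulations in neurons. Insertions and deletions build up slowly in these cells and have not levelled off four days after transfection, so an early reading understates final editing.
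4. Before buying in bulk, check that the winner holds with fresh particles and a new batch of cells.

The evidence for reversal is narrow. It doesn't tell you how often rankings reverse, or that dimmer formulations generally edit better. Whether it extends to other cell types, other editors or delivery in animals is open, so make the comparison in those settings too, and repeat it when the cargo changes. You can skip it if your candidates have already been compared with equivalent editing cargo in your cell type.

If the brightest formulation also edits best, keep it for that cargo and cell type. If it doesn't, choose on editing, provided that survival is acceptable.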